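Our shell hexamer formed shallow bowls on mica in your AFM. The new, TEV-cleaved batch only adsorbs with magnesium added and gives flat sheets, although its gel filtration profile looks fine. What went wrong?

Assuming TEV removed a His tag, you probably cut off the tether that let the bowls form. A flexible, positively charged tag anchors the protein to negatively charged mica and is thought to leave the sheet room to bend. Magnesium instead sticks it down directly, which can pull it flat. Ordered sheets and good gel filtration suggest healthy protein.

To get the bowls back, use uncleaved protein under the original conditions, without magnesium. If binding is weak, try pH 6 to 6.5, where histidines carry more charge.

Flat sheets are normal for many shell hexamers, though, so the tag itself may have caused the bowls. Magnesium may also alter contacts between hexamers. Less likely, the extra purification changed the pH, salt or protein concentration.

To separate these, exchange both batches into the original buffer and image them at equal concentration, with and without your current magnesium addition. If the tagged protein still forms bowls with magnesium, the tag is implicated, and a slightly taller layer suggests tethering. If it flattens, magnesium is responsible, so try the cleaved batch at 2, 5 and 10 mM and use the lowest that holds it, though it may stay flat. Keep magnesium in that batch's rinse and imaging buffer too, or the sheets may lift. Bowls that survive swapping the histidines for a short lysine tag are unlikely to be a His tag artifact.

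Before treating either shape as native, check whether it exists without mica, ideally by cryo-EM. Negative stain is quicker, but drying can flatten shallow bowls.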